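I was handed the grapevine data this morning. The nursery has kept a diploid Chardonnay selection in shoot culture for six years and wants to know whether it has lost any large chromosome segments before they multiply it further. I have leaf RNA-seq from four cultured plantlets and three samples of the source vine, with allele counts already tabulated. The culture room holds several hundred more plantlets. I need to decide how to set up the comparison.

Most people would start by keeping the changes common to all four plantlets, and I will do that for point markers. But cultured shoots can be chimeric or carry different deletions, so one intact plantlet could erase a deletion present in most of the stock. I will take sites heterozygous in every source sample, compare each plantlet with them separately, and keep any run of neighboring genes showing full or partial allele loss. Four plantlets cannot establish prevalence, so I will then genotype DNA from dozens, sampling roots, stems and leaves alongside the source vine.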